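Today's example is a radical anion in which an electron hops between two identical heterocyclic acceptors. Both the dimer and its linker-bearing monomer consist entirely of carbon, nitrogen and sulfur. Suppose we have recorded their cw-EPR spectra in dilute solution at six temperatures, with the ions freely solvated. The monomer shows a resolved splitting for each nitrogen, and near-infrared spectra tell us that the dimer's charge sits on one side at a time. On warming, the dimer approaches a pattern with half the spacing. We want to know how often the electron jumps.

Before borrowing a line width from a monomer, ask what is inside it. In many organic radicals, much of that width is unresolved proton hyperfine structure. Hopping averages it, so holding it fixed makes simulations too broad and can push the fitted rate upward. For those molecules, you would measure the protons by ENDOR, include them in the exchange, and refit the remaining width.

Now look at our list of elements. There is no hydrogen. The common isotopes of carbon and sulfur have no nuclear spin, and every nitrogen is accounted for. So we can use the monomer's width just as we measured it.

We build two equivalent sites, each with the monomer's nitrogen couplings, active only while the electron is there. At each temperature, we fix the width at the monomer's value and adjust just the rate, k. The rates that worsen the root-mean-square deviation by 5% give us an error range. As always, we leave out any temperatures where a similarly sized, delocalized control shows tumbling broadening. The nitrogen-only simulation does the job.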